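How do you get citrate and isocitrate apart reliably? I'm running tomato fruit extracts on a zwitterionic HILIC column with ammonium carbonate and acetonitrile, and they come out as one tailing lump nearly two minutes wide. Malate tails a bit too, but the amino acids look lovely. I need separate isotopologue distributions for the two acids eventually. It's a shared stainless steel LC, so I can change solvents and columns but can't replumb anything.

That pattern strongly suggests the acids are binding to metal in the flow path, since citrate and isocitrate chelate strongly and malate less so. I'd add 5 µM medronic acid to the mobile phases, using 20 mM ammonium carbonate at about pH 9.2 if your column tolerates it. Check with the other users first, because it can linger and suppress some signals. A PEEK-lined or coated column helps too.

Condition with several extract injections, then run each standard separately and mixed. Also try the extract diluted tenfold and fiftyfold, because tomato contains enough citrate to overload the column. Sharpening with the additive implicates metal, while sharpening on dilution implicates overload.

Even sharp peaks may overlap on HILIC. If so, switch to an aqueous-compatible C18 such as HSS T3, ideally in inert hardware. Start with 0.1 to 0.2% formic acid in water at 0.2 mL/min for a 2.1 mm column, and inject in water. Isocitrate normally elutes first, clear of the citrate tail. Test at your real concentration ratio, which can be around 100 to one.

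The fallback is GC-MS of TBDMS derivatives, whose M-57 ions retain all six carbons. Whichever you use, confirm that unlabelled tomato gives the expected natural isotope pattern for both acids. You may need separate dilutions to measure each accurately.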